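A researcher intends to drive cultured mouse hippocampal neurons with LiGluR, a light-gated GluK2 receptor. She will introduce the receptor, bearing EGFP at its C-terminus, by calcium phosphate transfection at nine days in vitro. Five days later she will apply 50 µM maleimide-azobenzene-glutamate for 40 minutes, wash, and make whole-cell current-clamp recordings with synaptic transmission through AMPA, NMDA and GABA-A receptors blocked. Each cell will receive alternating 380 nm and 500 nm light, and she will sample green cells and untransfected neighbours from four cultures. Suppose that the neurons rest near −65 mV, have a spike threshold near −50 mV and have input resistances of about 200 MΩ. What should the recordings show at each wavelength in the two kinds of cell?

Let's work out how much current we need. Light at 380 nm puts the tethered photoswitch into cis and opens the channel, while 500 nm returns it to trans and closes it. We have 15 mV between rest and threshold, and dividing by 200 MΩ gives about 75 pA. Overexpressed LiGluR can reasonably supply from around a hundred to a few hundred picoamps, so well-expressing cells should get there.

Could the EGFP spoil this? A C-terminal tag might change trafficking or scaffold binding, but it sits inside the cell, far from the extracellular ligand-binding domain and attachment cysteine. It would have to remove most of the functional surface receptor to abolish the response, which is unlikely for GluK2. We also aren't comparing tagged with untagged receptors, so a modest difference only changes the amplitude.

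Are the neighbours a fair comparison? They share the labelling, light and blockers. Maleimide will attach to their surface thiols too, but their native receptors lack the cysteine that positions the glutamate for gating, and free compound has been washed away. Blocking fast transmission removes nearly all the input they could receive from firing green cells.

We should also think about the AMPA blocker, because CNQX and, at higher concentrations, NBQX also antagonise GluK2. That could shrink the response in green cells, but the very high local concentration of tethered glutamate competes against it, and a selective blocker such as GYKI 53655 largely avoids the issue.

So we expect green cells to depolarise promptly at 380 nm, with most well-expressing cells crossing −50 mV and firing, and weaker ones giving subthreshold responses. At 500 nm they should stop firing and return to about −65 mV, and we should be able to repeat this over many cycles. Untransfected neighbours should stay near −65 mV at both wavelengths, with no light-locked spikes.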